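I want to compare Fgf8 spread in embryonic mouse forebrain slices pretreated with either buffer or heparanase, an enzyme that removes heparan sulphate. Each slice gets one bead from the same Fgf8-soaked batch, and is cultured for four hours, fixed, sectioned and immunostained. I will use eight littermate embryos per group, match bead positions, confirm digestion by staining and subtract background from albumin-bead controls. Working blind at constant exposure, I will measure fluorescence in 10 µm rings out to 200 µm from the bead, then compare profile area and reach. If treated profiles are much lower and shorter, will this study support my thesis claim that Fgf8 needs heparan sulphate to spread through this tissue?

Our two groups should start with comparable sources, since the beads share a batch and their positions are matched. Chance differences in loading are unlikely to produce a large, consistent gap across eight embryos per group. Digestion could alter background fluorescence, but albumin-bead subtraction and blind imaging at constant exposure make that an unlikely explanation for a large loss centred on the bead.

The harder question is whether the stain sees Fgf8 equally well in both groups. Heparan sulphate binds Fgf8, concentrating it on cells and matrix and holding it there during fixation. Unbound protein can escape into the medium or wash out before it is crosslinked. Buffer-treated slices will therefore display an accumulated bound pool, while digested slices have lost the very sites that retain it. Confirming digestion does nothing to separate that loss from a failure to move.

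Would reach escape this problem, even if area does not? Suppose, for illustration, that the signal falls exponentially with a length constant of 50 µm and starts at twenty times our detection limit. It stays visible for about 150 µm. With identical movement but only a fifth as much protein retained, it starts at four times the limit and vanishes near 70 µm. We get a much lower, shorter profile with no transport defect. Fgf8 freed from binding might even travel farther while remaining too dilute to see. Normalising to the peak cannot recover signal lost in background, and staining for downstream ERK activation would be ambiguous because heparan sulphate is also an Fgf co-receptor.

The same arithmetic would apply if the bead itself supplied less. We know that the sources start alike, but we look only after four hours, and a finite store might drain differently once its surroundings stop holding Fgf8. Nothing in our rings measures what is left in that store.

This gives us grounds for suspicion only. The rest has been observed experimentally and does not follow from the protocol: their Fgf8 tends to run down in heparanase-treated forebrain, so a profile can be strong at one hour and barely visible at four. The supporting evidence is modest, and faster release and poorer stability are both unproven explanations.

We can be quite sure, then, that a low, short profile would not show that spreading needs heparan sulphate. We should fix slices at one, two and four hours, quantify Fgf8 at each bead's outer edge without saturation, and base the comparison on times when the sources still match. Because unbound protein can wash out, any remaining deficit should be reported as less retained Fgf8.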